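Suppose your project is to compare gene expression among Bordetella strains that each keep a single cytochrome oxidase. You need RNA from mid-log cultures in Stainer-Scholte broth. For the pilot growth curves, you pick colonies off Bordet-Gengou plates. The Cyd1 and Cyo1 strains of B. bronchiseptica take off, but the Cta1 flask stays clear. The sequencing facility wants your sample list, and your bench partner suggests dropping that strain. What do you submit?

Keep it on the list, and pour some plates. Cells with only Cta1 won't start in this broth straight from blood agar, but after growing on the broth's solid version, they grow at roughly the wild-type rate. We don't know the mechanism. So add about 1.5% agar to the same supplemented medium, restreak once, and start your flasks from those colonies. Do this for every strain, or your expression comparison will also compare culture histories. Whenever a respiratory mutant won't start in broth, try this before giving up on it.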